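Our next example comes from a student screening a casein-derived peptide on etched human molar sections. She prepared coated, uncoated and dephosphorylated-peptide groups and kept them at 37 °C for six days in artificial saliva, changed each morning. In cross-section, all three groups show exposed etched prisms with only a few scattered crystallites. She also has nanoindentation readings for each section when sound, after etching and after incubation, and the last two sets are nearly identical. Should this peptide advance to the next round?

Images like these record how mineral reached the tooth. It can grow outward from the surface, where a coating may guide it, or it can form in the liquid and settle. In a strongly supersaturated buffer, the second route probably dominates. Coated and uncoated enamel then both acquire a disordered crust, and a capable peptide can look useless. That would call for a repeat in a gentler medium.

But look at what she used. Her sections were already in artificial saliva, regularly refreshed, for six days, and the etched prisms are still exposed. There is no crust to hide anything. She can read her experiment in the ordinary way.

First, she compares cross-sections at matching magnification, over several fields per specimen. She is looking for aligned crystals that continue from the enamel beneath. A thin ordered layer confined to the coated group would justify a longer incubation, but she has only scattered crystallites, just as in the controls.

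Second, she averages the indents within each section at each stage, because repeated indents on one specimen are not independent replicates.

Third, she calculates hardness recovery as (treated − etched)/(sound − etched). One means that all the lost hardness has returned, and zero means that none has. Her treated and etched readings almost coincide, so recovery is close to zero.

Fourth, she compares recovery in the coated group with each control and puts a confidence interval on the differences, allowing for sections cut from the same tooth. This tells her whether a useful benefit could be hiding in the scatter.

Provided those intervals exclude a useful gain, she should report that the peptide did not promote repair under these conditions and move to the next candidate. Structure and hardness agree, and she has no reason to change the medium and start again.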